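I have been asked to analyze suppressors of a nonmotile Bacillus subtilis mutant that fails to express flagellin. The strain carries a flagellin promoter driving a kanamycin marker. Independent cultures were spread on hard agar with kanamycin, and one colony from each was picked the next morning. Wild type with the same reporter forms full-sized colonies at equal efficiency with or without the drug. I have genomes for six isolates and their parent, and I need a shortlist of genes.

The usual approach is to subtract the parent's variants and rank genes by independent hits, and its flaw is that recurrence shows selection without showing what was selected for. That matters when the assay also rewards improvement in normal cells. Had these isolates come from spreading edges after days in soft agar, I would want genomes from wild-type edges treated the same way, because a general spreading mutation could top the list.

Here, though, wild type already plates fully and grows normally on the selective medium. The colonies were picked after one night, with no race outward. A normal cell has essentially nothing to gain, so wild-type colonies from these plates should just give me their parent's genome again.

I will go ahead with the data I have. I will subtract parental variants, include large deletions, rank genes by recurrence and note any shared pathway. As usual with a reporter, I will check for changes in the cassette itself and confirm that the isolates make flagellin. The leading candidates can then be rebuilt in the parent.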